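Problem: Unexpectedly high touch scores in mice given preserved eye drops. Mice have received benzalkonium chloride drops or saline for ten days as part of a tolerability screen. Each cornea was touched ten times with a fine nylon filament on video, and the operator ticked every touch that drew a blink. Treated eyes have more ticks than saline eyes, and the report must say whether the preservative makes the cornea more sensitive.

Possible cause: The ticks may mix blinks during pressure with blinks after the filament lifts. An eye that responds poorly to pressure but often blinks on release can then look hypersensitive.

Remedy: Mark the contact and lift-off frames of every touch. A closure beginning between them is a pressure blink, even if it knocks the filament away. A new closure just after lift-off is a release blink. Half a second is an untested starting window, so settle it on blinded pilot clips.

For each eye, report three percentages of valid touches: those with a pressure blink, those with only a release blink, and their sum. Use the first as sensitivity. Check that saline eyes respond to about half the presses, and count spontaneous blinks in equally long untouched windows.

If the pressure score falls while the sum rises, report reduced pressure responses with increased release blinking. Evidence for this reversal is limited and comes from tear-deficient rats, so check your own footage. If your mice rarely blink on release, the distinction matters little.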